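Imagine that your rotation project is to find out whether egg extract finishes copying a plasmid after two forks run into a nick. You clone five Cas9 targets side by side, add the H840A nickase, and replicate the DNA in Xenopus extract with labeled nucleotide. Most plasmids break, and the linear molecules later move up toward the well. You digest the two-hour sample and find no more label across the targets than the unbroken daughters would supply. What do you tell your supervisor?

Say that the substrate may have prevented the repair. Clustered Cas9 targets give plenty of collapse but can suppress completion. Lingering enzyme is the likely culprit, although that is unproven.

Repeat with one target and allow for the plasmids that never break. From early linear and circular signals, L and C, calculate collapse as f = 2L/(L + C). Repair must lift your normalized signal above 1 − f/2, adjusted for replication efficiency. Alternatively, make tandem nicks with a nicking endonuclease, purify the enzyme away, and bind Tet repressor to flanking operators to hinder resealing.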